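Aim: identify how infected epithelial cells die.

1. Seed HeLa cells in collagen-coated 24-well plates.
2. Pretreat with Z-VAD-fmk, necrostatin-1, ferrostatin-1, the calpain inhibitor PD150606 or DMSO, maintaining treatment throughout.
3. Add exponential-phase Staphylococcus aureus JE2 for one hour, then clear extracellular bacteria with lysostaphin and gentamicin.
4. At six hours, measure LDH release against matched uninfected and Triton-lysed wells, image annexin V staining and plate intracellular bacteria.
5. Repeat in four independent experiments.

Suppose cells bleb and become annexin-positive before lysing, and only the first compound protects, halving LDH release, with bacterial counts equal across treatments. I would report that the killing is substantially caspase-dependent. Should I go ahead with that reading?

Several ordinary explanations for the protection are already covered. Equal bacterial counts argue against Z-VAD-fmk reducing invasion or growth, and the matched uninfected and Triton wells should expose drug toxicity or interference with LDH. Diversion into necroptosis is unlikely because HeLa cells generally lack RIPK3.

The harder question is which protease the compound inhibits. Its fluoromethyl ketone also reacts with papain-family cysteine proteases, including cathepsin B, at concentrations commonly used on cells. The negative PD150606 result weighs against calpain but says nothing about cathepsins. Moreover, JE2 secretes its own papain-like proteases, the staphopains, and staphopain A can contribute to killing epithelial cells from within. I can't be sure that Z-VAD-fmk inhibits it at your dose, but the drug is present throughout and could reach it in the cytosol. Blocking either a cathepsin or a staphopain could halve LDH release while leaving bacterial counts and every uninfected control unchanged.

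The imaging doesn't separate these possibilities. Blebbing and annexin staining before lysis fit apoptosis, but calcium entry through a damaged membrane can also cause both. Even detecting cleaved caspase-3 would show only that caspases were active, since they could be switched on in cells that would have lysed anyway. Your claim of dependence therefore rests on the selectivity of one reactive compound in a well containing two organisms' proteases.

I would hold that reading until you have made one addition: repeat the infection in caspase-3/7 double-knockout cells alongside the parental line, each with and without Z-VAD-fmk. If the knockout reproduces the protection and the drug adds little, your conclusion is well supported. If the drug still protects as strongly, its target is probably another caspase or a different host or bacterial protease. Caspase dependence is plausible, but I am fairly sure the risk of misattribution is large enough that, for now, you should report the killing as partly Z-VAD-sensitive.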